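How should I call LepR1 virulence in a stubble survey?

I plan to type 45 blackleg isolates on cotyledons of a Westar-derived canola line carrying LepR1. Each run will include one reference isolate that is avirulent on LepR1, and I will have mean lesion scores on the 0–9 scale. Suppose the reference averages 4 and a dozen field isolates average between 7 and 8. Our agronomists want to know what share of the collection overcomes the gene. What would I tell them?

Most people would see that the reference passed, count every mean above about 6 as virulent, and report twelve out of 45. On your line, that risks a false report of resistance breakdown.

The score depends on the plant's genetic background as well as its resistance gene, and LepR1 responds weakly in Westar-derived lines. An avirulent isolate that scores about 3–4 with the gene in Topas sometimes reaches 7 or more on them. The effect varies by isolate, so your reference's 4 cannot vouch for the other twelve. Reading early won't rescue the test either, because some avirulent isolates already exceed 6 on weak lines at 10 days.

Here is what to do.

1. Record the twelve as undetermined.
2. Obtain the homozygous Topas introgression line carrying only LepR1, along with its susceptible parent, Topas DH16516.
3. Check the LepR1 seed stock with several known avirulent isolates and a virulent one. At 14 days, expect roughly 2–5 for the avirulent isolates and generally above 8 for the virulent one.
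4. Inoculate each undetermined isolate side by side on your original line, Topas-LepR1 and the parent. Eight seedlings per line, with four wounds each, is workable.
5. Score every lesion at 10 and 14 days, and decide from the 14-day means.
6. Look at the parent first. If it does not exceed 8, repeat with fresh inoculum, since small lesions elsewhere could just reflect poor infection.
7. Otherwise, read Topas-LepR1. If it resists, the isolate is avirulent, however bad the Westar-derived seedlings look. If it is fully diseased, the isolate is virulent. Intermediate scores stay unresolved.

The change of background matters most, so if you haven't sown yet, run the whole survey on checked Topas seed. Give your agronomists the share that fully diseases Topas-LepR1, and list any unresolved isolates separately.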